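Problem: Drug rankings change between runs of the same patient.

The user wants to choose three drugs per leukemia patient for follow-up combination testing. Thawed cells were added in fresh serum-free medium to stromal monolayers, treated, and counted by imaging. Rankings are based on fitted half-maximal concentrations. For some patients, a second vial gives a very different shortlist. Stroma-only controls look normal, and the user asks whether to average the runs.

Inspect the coculture images before averaging anything. Leukemia cells in fresh medium can detach stroma, producing clumps that corrupt counts and therefore rankings, while stroma-only wells stay intact. Discard strongly detached runs and repeat them. Condition screening medium on separate stromal dishes for three days, centrifuge it, and immediately suspend the thawed cells in it undiluted. Gently add half the well's existing volume, removing nothing. Rank drugs only from intact layers, since failures still occur. Evidence is limited, so confirm that both media give similar potencies when the layers hold.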